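A plant physiologist would naturally assume that streptomycin, which stops protein synthesis inside chloroplasts, spares an enzyme made outside them. Yet treated leaves are slow to clear the pigment zeaxanthin, a job done by just such an enzyme, possibly because it responds to stalled chloroplast repair.

Now take DNA replication. Mirin blocks a nuclease, so when it restores structures called reversed forks, we conclude that they were being digested. But it also suppresses a competing pathway's products, and may cause more reversed forks to form. Each drug reaches a second process that feeds the measurement.

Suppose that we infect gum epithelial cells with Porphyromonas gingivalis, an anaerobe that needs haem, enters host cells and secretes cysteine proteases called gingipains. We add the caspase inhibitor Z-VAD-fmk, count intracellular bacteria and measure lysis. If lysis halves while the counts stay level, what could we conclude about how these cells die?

We would be naming a pathway from one drug's effect, and that effect includes everything the drug touches. Caspases are our advertised target, like mirin's nuclease, and gingipains are the possible second process. If they promote death and are inhibited too, we will give caspases too much credit.

For gingipains, that's a suspicion, but it has a precedent. Z-VAD-fmk inhibits purified staphopain A, a Staphylococcus aureus protease that promotes apoptosis-like epithelial death without changing early bacterial numbers. So level counts don't clear the drug. Titrate it against purified gingipains across your working concentration, using fluorogenic substrates. That would miss an indirect effect like the leaf's, so test caspase-knockout cells as well. Until then, report that Z-VAD-fmk reduces lysis, and that caspase dependence is unproven.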